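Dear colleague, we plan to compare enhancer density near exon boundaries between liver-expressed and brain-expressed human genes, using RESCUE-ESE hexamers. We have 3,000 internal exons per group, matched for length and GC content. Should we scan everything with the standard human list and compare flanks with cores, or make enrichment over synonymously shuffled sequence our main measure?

Differing GC content would be the common worry, but you have matched it.

Comparisons based on predicted motifs can manufacture a difference when each group has its own list and one list is faulty. That probably happens with zebrafish, whose mostly C-rich, A-poor hexamers favour amino acids avoided at its otherwise mammal-like boundaries.

It takes two lists to produce such a mismatch. Both your groups come from one genome and will be scored with the same hexamers, so take the first route. Calculate matches per hexamer window and compare each flank with the core. Shuffling would make a conservative main measure, because it discards enhancer signal carried by amino acid choice. Run the standard scan as planned.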